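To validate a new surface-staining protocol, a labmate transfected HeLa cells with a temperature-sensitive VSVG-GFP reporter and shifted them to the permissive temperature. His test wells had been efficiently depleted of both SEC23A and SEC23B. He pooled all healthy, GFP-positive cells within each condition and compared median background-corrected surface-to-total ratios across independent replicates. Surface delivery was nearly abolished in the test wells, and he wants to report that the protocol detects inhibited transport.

His analysis supports that statement. Separating cells by expression matters when export capacity is only partly reduced, as when SEC23A alone is depleted and SEC23B probably carries modest loads. A pooled value can then conceal a defect concentrated in bright cells.

Here both paralogs were depleted, so neither can cover for the other, and transport is inhibited at ordinary loads too. The pooled medians represent that block well. He should report inhibition as 100 × (1 − depleted median / control median), show the value for each replicate, and go ahead with the protocol.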